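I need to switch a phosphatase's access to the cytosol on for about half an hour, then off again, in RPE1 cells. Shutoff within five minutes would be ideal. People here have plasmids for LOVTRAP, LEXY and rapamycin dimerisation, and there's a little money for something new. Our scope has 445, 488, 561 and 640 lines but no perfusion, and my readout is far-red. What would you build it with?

I would use LOVTRAP with wild-type LOV2. It releases in seconds and can recapture within minutes of darkness, with no medium change, though five minute shutoff after a long release needs testing.

Plain TOM20-LOV2 can aggregate and recapture poorly, so pilot the full thirty minutes with your cargo. If recapture is incomplete, insert moxBFP, flanked by coiled-coil linkers, between TOM20 and LOV2. Many cells may still fail, so record at least twice what you need and check each.

Fuse mCherry-Zdk1 to the phosphatase through a flexible linker, removing any targeting signals of its own. Start with about 3:1 anchor to cargo DNA and choose dim cells. Try one second of 445 or 488 every five seconds for the half hour, at the lowest power giving full release. You can follow localisation with 561 and your readout with 640 without triggering it. Keep room light and white brightfield off the cells.

The other weakness is that a mitochondrially tethered phosphatase still faces the cytosol and may reach soluble substrates. Compare your readout in dark cells against a phosphatase-dead version first.

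If dark activity is too high or recapture stays poor, LEXY is the better choice, provided the phosphatase is harmless in the nucleus. Expect some cytosolic leak, and reimport that may exceed your five minutes. Rapamycin dimerisation is effectively irreversible, so it won't give you the off step.

Once the anchor works, I would spend the money on lentiviral versions and sorting for high anchor and low cargo, since RPE1 cells transfect unevenly. Recheck for aggregates after sorting. Check your selection marker first, as hTERT RPE1 cells are commonly resistant to puromycin and hygromycin.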